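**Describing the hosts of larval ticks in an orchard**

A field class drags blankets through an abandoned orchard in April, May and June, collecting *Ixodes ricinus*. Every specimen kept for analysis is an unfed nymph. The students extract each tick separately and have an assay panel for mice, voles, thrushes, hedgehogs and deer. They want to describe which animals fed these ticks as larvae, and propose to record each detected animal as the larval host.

Assigning a host to a stage becomes a problem in questing adults. They have fed twice, and larval DNA can persist through two molts, appearing perhaps as often as nymphal DNA. A single host in an adult could thus belong to either meal, and two hosts could both be real. The evidence is small and conflicting, so anyone studying adults should check it using ticks with known feeding histories.

The orchard specimens, however, are all unfed nymphs. Each has taken one meal, as a larva, and there is no earlier meal to confuse with it. The students' reading is correct, and they can proceed as planned.

1. Assay each extract in triplicate alongside negative controls. Remnant DNA is scarce, and any one aliquot may contain none.
2. Confirm that the controls are clean and that the assays do not cross-react, then record each detected animal as that tick's larval host. Record a negative tick as having an unidentified host, since it certainly fed.
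3. Investigate any nymph showing more than one host. Contamination and an interrupted meal finished on another animal are the explanations to consider.
4. Count each host once per tick, however many replicates were positive. Divide its detections by all host detections. If mice supplied 15 of 60 detections, for example, their share would be 25%.
5. Call the results shares of detected larval meals, and state what fraction of ticks yielded a host. Make no adjustment for the higher DNA content of bird blood, which does not guarantee better detection.
6. Compare detection rates and shares across the three months. Detection generally declines with time since molting, at rates that can differ among hosts, so a June shift need not mean that feeding changed.

No calculation to separate stages is needed. The finished table answers the class's question directly, within the limits of what the panel detects.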